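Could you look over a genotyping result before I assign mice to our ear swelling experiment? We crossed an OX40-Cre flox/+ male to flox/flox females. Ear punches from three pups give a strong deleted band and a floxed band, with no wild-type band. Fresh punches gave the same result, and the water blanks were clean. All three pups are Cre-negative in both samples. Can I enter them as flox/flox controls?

Dismissing these bands as local recombination would put mice with an inherited deletion into your control group. OX40-Cre does recombine in epidermis, so ear punches from Cre-positive mice can show a strong deleted band without germline deletion. Your three pups have no Cre to act in their skin, however, and the usual reading holds. They inherited a deleted allele, almost certainly from their father, since this line often recombines in the male germline. Record them as flox/deleted, exclude them from the controls, and pass Cre through mothers from now on.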